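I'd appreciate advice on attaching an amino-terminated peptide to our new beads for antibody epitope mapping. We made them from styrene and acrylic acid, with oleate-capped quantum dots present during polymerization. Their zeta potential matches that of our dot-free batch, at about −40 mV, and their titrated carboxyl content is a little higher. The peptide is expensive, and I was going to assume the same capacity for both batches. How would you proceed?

I would first measure what the fluorescent batch can couple. Even dots added during polymerization can finish at the surface, where they probably block carboxyls. Their oleate can conceal this in a titration, and zeta potential need not move. Pencil in two-thirds of the dot-free capacity, remembering that this fraction is not established across bead recipes.

1. Take replicate 5 mg aliquots of both batches, plus controls without EDC. Activate for an hour with excess EDC/sulfo-NHS in MES, pH 5.
2. Couple the disulfide reporter N-APPA overnight in pH 8 phosphate, at increasing doses to establish a plateau.
3. Wash off the excess, then allow 45 minutes in 4 mM TCEP.
4. Spin down and collect the supernatant together with two washes. Read it at 343 nm, free of optical interference from the beads.
5. For a 1 cm path, multiply blank-corrected absorbance by 125 and by the collected mL, then divide by bead mg to obtain nmol/mg.

Your peptide is unlikely to exceed that loading. Choose its input from a few small couplings before scaling up.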